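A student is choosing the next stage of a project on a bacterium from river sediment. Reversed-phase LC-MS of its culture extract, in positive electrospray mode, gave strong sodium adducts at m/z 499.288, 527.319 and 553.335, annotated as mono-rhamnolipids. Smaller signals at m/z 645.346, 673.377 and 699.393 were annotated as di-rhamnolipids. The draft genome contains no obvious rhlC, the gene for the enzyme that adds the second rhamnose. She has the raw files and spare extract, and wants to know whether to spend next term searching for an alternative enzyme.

**Question 1. What must be true for the search to be justified, and do the annotations establish it?**

The culture must actually contain di-rhamnolipids, which the annotations do not establish. Mono-rhamnolipids can yield weak ions one rhamnosyl residue (146.0579 Da) heavier, probably by capturing rhamnose released in the source. Accurate mass, sugar losses and network membership cannot establish that such ions came from the culture. She could spend a term seeking an enzyme for a reaction that happens in her instrument.

**Question 2. How should she establish what is present?**

First, and most importantly, she should superimpose the chromatograms for 499/645, 527/673 and 553/699. Genuine di-rhamnolipids normally have their own earlier peaks on C18. A shared apex and shape count as one compound, provisionally the mono-rhamnolipid if its ion dominates. Repetition across the pairs and in a second separation strengthens that reading.

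Next, because true di-rhamnolipids can lose sugar, she should test the direction. She can match retention against both kinds of standard, confirming that her gradient resolves them, and inject pure mono-rhamnolipid at a comparable concentration to look for the heavier ion. Alternatively, she can purify the peak for HSQC, where one rhamnose gives one anomeric correlation near 4.6–4.8 ppm and 99–100 ppm. Dilution should preferentially suppress an addition product, but is only supporting evidence. Lowering the cone voltage is ambiguous.

Finally, she should assign chains from the accepted compound's MS/MS. Loss of 170.131 Da marks a terminal saturated C10, and subtraction gives the other chain. Congeners remain putative without standards or NMR, and coeluting partners are recorded as probable artifacts.

**Question 3. How does the outcome decide her project?**

Separate, confirmed di-rhamnolipid peaks would justify searching, beginning with gaps in the draft genome. Exact coelution reproduced by pure mono-rhamnolipid would remove her reason to search, although it would not prove the organism incapable of making di-rhamnolipids. Her own controls matter because evidence for sugar addition is limited to one strain.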